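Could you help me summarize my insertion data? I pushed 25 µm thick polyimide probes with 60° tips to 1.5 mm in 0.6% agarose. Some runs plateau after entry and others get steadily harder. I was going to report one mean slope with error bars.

Hold off on averaging, because that tip can crack agarose in two ways. Straight cracks keep force nearly level, while conical ones compress the gel and can make slopes tens of times larger. Repeat the runs on camera, staining the cracks with DiI at 2 mg/mL in ethanol, and report a slope for each type you see. Measure pull-out force too, since friction can make even a straight cut progressively harder. Other groups have had mixed results, so check whether crack type really separates your runs.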